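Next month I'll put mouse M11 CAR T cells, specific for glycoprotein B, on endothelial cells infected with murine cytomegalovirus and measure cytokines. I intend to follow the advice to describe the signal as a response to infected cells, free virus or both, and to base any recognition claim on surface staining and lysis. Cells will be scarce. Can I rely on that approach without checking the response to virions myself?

For that wording, yes. Purified virions are known to make mouse M11 cells secrete IFN-γ and TNF-α in vitro without targets, and I am using the same CAR, species and virus. "Infected cells, free virus or both" is also the right description when virions haven't been tested. With another CAR or human T cells, I would check before asserting virion activation.

What I can't borrow is whether my endothelial cultures release enough virus to matter. To address that, I'd have to put T cells in cell-free supernatant from infected and uninfected cultures, collected over the coculture interval. Even a negative would leave open activation by virions concentrated near the monolayer, so my wording would stand.

The scarce cells should go towards recognition of these particular targets. I'll stain them for surface glycoprotein B and measure six-hour release of virus-encoded luciferase, comparing M11 with irrelevant-CAR and non-transduced cells. That assay can miss an active CAR, so no release would leave the question open. I'll keep the broad wording for cytokines and claim recognition if staining and specific lysis are both positive.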